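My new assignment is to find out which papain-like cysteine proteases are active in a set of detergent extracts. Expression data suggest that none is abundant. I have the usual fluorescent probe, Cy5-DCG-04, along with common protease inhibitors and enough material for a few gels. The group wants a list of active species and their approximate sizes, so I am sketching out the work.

What worries me is the ratio of target to everything else. As supplied, this probe is an ethyl ester, which can label enough bystander proteins to account for most of a lane. I cannot rely on an extract to cleave the ester as living cells do. Adding more probe or waiting longer might only deepen the background, and an inhibitor would merely tell me which bands to distrust.

So I will cleave it myself. A fresh 100 µM solution in 10 mM NaOH and 10% DMSO will stand for one hour in darkness, with a timer set, since prolonged base exposure can spoil it. The resulting acid goes a hundredfold into extract at pH 5.5 containing 2 mM DTT, for an hour's labelling. Controls get 10 µM ALLN half an hour beforehand.

The case for this rests on qualitative gel evidence, so I will spend one gel on ester versus acid, equally loaded, with and without ALLN. I am looking for less inhibitor-resistant signal. Only inhibitor-sensitive bands go on my list.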